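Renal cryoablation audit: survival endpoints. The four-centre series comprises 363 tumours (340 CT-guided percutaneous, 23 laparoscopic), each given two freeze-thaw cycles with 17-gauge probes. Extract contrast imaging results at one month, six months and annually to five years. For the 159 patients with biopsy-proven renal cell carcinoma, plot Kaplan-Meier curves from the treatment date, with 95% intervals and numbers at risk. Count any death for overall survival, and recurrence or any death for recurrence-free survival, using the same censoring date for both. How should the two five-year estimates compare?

Five-year recurrence-free survival should be lower than overall survival, or equal to it if recurrences add no earlier events.

Both curves follow the same 159 patients from the same starting point to the same censoring date. Every death counts against both endpoints, while recurrence counts only against recurrence-free survival. The gap therefore estimates the proportion alive at five years after a recurrence. It should be modest if local control is good, and the confidence intervals may well overlap.

Including laparoscopic cases could matter if their outcomes were very different, but they make up only about 6% of the tumours in the series and received the same two freeze-thaw cycles. More decisively, any such patients among the 159 contribute to both curves, so they cannot change which endpoint is harder to meet. The pooled analysis is suitable for this comparison.

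Report both five-year estimates with their intervals and numbers at risk, and give the counts of recurrences and deaths separately so that readers can see what produces the gap.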